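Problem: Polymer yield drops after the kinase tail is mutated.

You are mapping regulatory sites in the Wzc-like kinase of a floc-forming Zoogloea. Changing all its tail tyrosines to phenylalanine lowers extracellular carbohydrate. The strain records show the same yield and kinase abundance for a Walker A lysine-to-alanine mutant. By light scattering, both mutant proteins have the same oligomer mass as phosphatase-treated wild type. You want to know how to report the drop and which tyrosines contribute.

Treat the phenylalanine variant as an unphosphorylated mimic, and carry on with ordinary site mapping. Report the drop as evidence that tail phosphorylation supports polymer production.

This reading becomes unsafe when a tail tyrosine's hydroxyl helps fasten adjacent subunits. Removing the hydroxyl can then separate them much as phosphorylation would. The warning signs are a tail mutant that disagrees with the catalytically inactive kinase and forms smaller assemblies than unphosphorylated wild type. In that event, the direction has to come from kinase and phosphatase mutants with unaltered tails.

Your records show neither sign. The variant matches the inactive kinase in cells and assembles like the dephosphorylated protein, so no extra strains are needed to justify using it.

Replace each tyrosine individually, then combine replacements if single changes have little effect, because neighboring sites can compensate for one another. Assay replicate cultures at the same growth stage, normalize carbohydrate to biomass, and include the parent and the fully substituted strain. Blot each new variant so that poor expression is not mistaken for an important site.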